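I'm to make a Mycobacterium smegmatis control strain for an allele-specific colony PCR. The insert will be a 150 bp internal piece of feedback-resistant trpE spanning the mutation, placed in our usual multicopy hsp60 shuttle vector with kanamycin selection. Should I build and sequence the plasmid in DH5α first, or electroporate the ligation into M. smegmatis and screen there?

A deregulated allele next to a constitutive promoter makes me pause. If a temporary host makes an enzyme it can't control, its metabolism may suffer and the right clones may never grow. Full-length resistant trpE behind hsp60 can be lost completely in DH5α, probably for that reason, with no dependable protection from rich medium or the lack of a partner subunit. For that construct I'd go directly into the mycobacterium.

That explanation needs a working enzyme, though. My 150 bp could encode at most fifty residues of a protein about ten times as long. It can't make anthranilate synthase, so its feedback mutation is merely a sequence for my primers to recognise.

I'll clone in DH5α, where screening is quick, sequence a miniprep, and electroporate the intact plasmid into M. smegmatis.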